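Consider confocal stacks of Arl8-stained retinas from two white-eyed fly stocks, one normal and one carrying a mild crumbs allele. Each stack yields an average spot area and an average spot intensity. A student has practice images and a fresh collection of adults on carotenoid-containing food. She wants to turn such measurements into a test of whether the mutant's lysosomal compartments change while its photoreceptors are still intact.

First give the adults five days at 25°C with 12 hours at 2,100–2,500 lux and 12 dark hours daily. The reason follows from how the spots arise.

A compartment's appearance reflects what enters and what is cleared. Light drives rhodopsin turnover, which probably supplies the load that exposes this mutant's defect. Define R as mean mutant spot size, or intensity, divided by the same experiment's control mean, combining stacks within each retina.

In darkness, the load is low in both stocks, so R is near one. Under continuous bright light, controls also form clusters, and R again approaches one. Bright days with dark nights let controls remain orderly while mutant compartments enlarge, so R exceeds one. This mutant stays intact for ten days under that cycle.

It follows that cautious dimming should push R toward one and risk a false negative. That is an inference, and the threshold is unknown. Verify exposure by finding Arl8 rows in controls and intact mutant rhabdomeres with phalloidin. Other mutants tolerate different loads, so pilot their brightness and duration.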